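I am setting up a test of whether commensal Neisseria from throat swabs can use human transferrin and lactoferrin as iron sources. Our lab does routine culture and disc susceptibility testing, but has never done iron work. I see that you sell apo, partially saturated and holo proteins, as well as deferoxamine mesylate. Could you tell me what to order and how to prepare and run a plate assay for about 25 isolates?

Order deferoxamine mesylate (1 g) and partially saturated human transferrin and lactoferrin (100 mg each), plus apo forms and equally saturated bovine transferrin as negative controls. Holo proteins risk false positives from loosely bound iron.

- Add filter-sterilised deferoxamine to Mueller-Hinton agar at 50 °C. Pilot 25, 50 and 100 µM with each protein. Barely suppressing the lawn may allow growth on released iron, so choose a dose where your positive control grows strongly but a receptor mutant, if obtainable, fails.
- Subculture overnight on mildly restricted agar, then swab a tenfold dilution of a 0.5 McFarland suspension.
- Add discs carrying 10 µl of each protein (20 mg/ml), buffer, or 1 mM ferric nitrate.
- Incubate at 35 to 37 °C in 5% CO2, reading growth halos at 24 and 48 hours. Negatives count only if ferric nitrate works. If bovine transferrin supports growth, retest with more chelator.

Run duplicates with Neisseria lactamica as a positive control, and expect many other commensals to be negative. Exclude meningococci first, handling unidentified isolates in a safety cabinet.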